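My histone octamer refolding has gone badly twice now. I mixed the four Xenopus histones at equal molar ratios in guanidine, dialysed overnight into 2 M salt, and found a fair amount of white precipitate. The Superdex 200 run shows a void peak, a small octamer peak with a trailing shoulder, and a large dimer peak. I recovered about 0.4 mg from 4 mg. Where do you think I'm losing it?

You are probably losing H3 and H4 as precipitate and void aggregates, leaving excess dimer and a hexamer shoulder. Run the pellet, peaks and input stocks on an 18% gel, with and without reductant.

1. If H3 and H4 dominate the pellet, suspect incomplete unfolding or oxidation. Unfold each histone separately at 2 mg/mL for an hour in 7 M guanidine with 10 mM fresh DTT. Mix, dilute to 1 mg/mL, and dialyse against three cold changes containing 5 mM mercaptoethanol.
2. If inputs look unequal, remeasure A280 after unfolding and spinning, using individual extinction coefficients.
3. If a stock has high A260, remove its DNA by ion exchange.

Expect some precipitate and roughly 50% recovery. Failing that, refold tetramer and dimer separately and combine them during nucleosome assembly.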